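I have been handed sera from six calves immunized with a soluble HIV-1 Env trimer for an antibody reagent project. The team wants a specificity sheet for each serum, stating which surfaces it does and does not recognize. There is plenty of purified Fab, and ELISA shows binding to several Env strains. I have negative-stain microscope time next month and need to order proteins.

The usual choice would be to order only the immunogen, but that could put false negatives on my sheets. Antibodies can be present without producing a visible class on the trimer that elicited them. I am especially wary of writing off conserved gp41 sites, even if all six calves look blank there.

A related trimer might bring those antibodies into view by dropping strain-specific binders or staying intact more often. Neither explanation is established, and the slim evidence may not carry over to cattle. I can check by running both probes and repeating the immunogen complex to see how much sampling alone changes a map.

I will therefore order a second stable, native-like trimer that these calves never received. The ELISA results should help me find one that binds well and conserves the sites we care about. I will start near 85% amino acid similarity, knowing that the best distance is unknown.

Each calf gets two separate reactions, with 1 mg Fab and 15 µg trimer in each. I will leave them overnight, run size exclusion, and collect similar particle counts under the same conditions.

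My sheet needs columns for each probe, disassembly and the union of epitopes. That union matters most, because it is the minimum repertoire I can defend. I cannot simply substitute the new trimer, since it could lose apex and other gp120 antibodies. If the team compares calves, I will show both maps and the union, flagging differences that disappear on the second probe as possible effects of dominance or detection.

Should a serum neutralize another strain, I will map it on that trimer and have the assignments tested with mutant pseudoviruses. New epitopes on my last probe would also justify considering another. Negatives that users will rely on need competition or epitope-mutant binding checks, and the sheets will say "not detected with these probes."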